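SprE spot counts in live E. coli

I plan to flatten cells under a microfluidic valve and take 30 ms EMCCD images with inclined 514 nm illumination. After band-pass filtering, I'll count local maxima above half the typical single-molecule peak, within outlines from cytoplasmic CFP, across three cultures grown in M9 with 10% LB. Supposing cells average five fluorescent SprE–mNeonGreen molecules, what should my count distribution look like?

If molecules were made independently and shared randomly at division, I'd expect roughly Poisson counts. With a mean of five, that gives a standard deviation of about 2.2, a peak at four or five, and fewer than 1% empty cells. Real cells differ in size and make protein in bursts, so I'd expect some extra width.

Could false spots swamp so small a number? I'd need one or two per cell to shift the picture appreciably. A single mNeonGreen slowed by flattening should stand well above EMCCD noise in 30 ms, so noise should rarely reach half its peak after filtering. Autofluorescence is fairly weak at 514 nm, the medium contains little LB, and the band-pass filter removes diffuse glow. CFP is barely excited at that wavelength. My rough expectation is well under one false spot per cell, which I could measure in a CFP-only strain.

I also consider losses from dim or overlapping molecules. Five spots in a flattened cell are sparse, and a half-peak threshold should retain most of them. I'd roughly estimate losses of 10–20%, with merging mainly trimming the highest counts. Maturation needs no correction, since the five are already fluorescent.

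So I'd expect a single-peaked, right-skewed distribution with a mean of about four to five, close to Poisson or somewhat broader. Most cells should show two to eight spots, with a few percent at most showing none and a thin tail reaching ten or more.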